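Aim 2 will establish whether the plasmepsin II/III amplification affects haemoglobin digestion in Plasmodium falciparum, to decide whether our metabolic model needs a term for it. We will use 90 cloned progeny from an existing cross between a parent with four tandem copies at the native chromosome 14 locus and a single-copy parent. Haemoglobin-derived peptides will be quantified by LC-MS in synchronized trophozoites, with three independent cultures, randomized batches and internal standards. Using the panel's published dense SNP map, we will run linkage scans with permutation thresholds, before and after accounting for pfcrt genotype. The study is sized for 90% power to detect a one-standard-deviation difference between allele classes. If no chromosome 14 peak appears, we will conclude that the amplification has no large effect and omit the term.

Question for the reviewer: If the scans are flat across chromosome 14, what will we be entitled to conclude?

The scan tests which parent supplied each stretch of chromosome 14, whereas the aim concerns how many plasmepsin copies a parasite carries. These are equivalent only if the four-copy array has survived meiosis, cloning and expansion intact. Tandem arrays can contract by recombination between their repeats, and any fitness cost would favour contracted forms during drug-free culture. A clone could therefore retain every flanking SNP of the amplified parent while carrying three, two or just one copy. The published map would not reveal this.

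Such losses would undermine the power calculation. If half the progeny with the amplified haplotype had reverted to one copy, a true difference of one standard deviation would appear as about half that, and would probably miss a genome-wide threshold. I cannot say how much contraction has occurred in this panel, but I consider it a substantial risk to a conclusion that rests on a negative result.

Several other explanations for a flat scan are already addressed. The copies lie at the native locus, so their effect should not map to another chromosome, and dense markers make poor coverage unlikely. Synchronization, independent cultures, randomized batches and internal standards limit stage and measurement noise. Accounting for pfcrt reduces the chance that its effect on peptide export obscures a contribution from chromosome 14.

The peptides themselves are intermediates, which are cleaved further or exported from the vacuole. Their abundance could stay similar if production and removal changed together, so a null result applies directly to peptide levels and only indirectly to the rate of digestion.

As written, flat scans would justify concluding only that the parental chromosome 14 haplotype has no large average effect on the measured peptides. They would not justify omitting the term. I recommend measuring copy number by qPCR or digital PCR in the same cultures harvested for LC-MS, and testing peptide levels directly against it with pfcrt in the model. If the resulting confidence interval excludes a large effect, the applicants can reasonably omit the term for the purpose of predicting peptide levels.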